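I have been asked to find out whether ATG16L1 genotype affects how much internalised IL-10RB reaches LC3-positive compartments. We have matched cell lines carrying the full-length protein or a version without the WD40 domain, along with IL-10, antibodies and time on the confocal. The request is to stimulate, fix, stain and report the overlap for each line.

With IL-10 alone, I expect both lines to sit near background, probably because the receptor meets LC3 only briefly. I will therefore pretreat both with bafilomycin A1, starting at 75–100 nM for one to two hours, and keep it present during 30 minutes of IL-10. Slowing trafficking and degradation should reveal the overlap and its WD40 dependence. The drug does block V-ATPase-driven LC3 lipidation, which also needs WD40, but sharing a domain does not imply sharing drug sensitivity. The evidence is limited, so I will check the timing on these two lines.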